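A hasty reader would count every dividing NG2-positive cell in an irradiated brain as a precursor of myelin-producing cells. Some are actually microglia, immune cells that can carry the same marker and divide more after irradiation. The precursor response is exaggerated unless a second stain separates them.

Similarly, cloudy wells in the Legiolert water test are scored as *Legionella pneumophila*, although other bacteria can cloud them. Confirming the species at one outlet says little about the next. Both signals are less exclusive than their routine use implies.

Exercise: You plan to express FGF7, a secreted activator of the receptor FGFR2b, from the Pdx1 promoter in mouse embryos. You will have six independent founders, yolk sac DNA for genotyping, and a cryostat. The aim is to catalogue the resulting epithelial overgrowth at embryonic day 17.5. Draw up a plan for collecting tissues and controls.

Solution: It is tempting to let the promoter's name decide what is collected. Yet a selective tool can include minor populations that matter once conditions favour them. The promoter resembles NG2, and the growth factor, like irradiation, could multiply an overlooked group. Early lung has both faint Pdx1 activity and FGFR2b, so a catalogue limited to pancreas and gut might be incomplete.

With the related FGF10, this promoter produces lung malformation in about half of founders, probably by preserving transiently expressing progenitors. Whether FGF7 does so needs testing. Collect lung with pancreas, stomach and duodenum from all six. As with the outlets, one lobe cannot vouch for another, so examine each by histology, transgene-specific RT-PCR and in situ hybridization. Take negatives from nontransgenic littermates, and attribute lung changes to the construct if they recur in independent founders.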